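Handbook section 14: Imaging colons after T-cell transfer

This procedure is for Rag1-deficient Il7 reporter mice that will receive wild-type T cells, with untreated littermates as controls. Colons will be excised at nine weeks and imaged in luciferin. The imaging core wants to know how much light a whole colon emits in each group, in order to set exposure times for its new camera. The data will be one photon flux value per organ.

Trouble arises when these images are read as expression per cell. Transfer thins the wall, and light can fall while Il7/β-actin rises, although results differ between labs and need checking locally. Here the core wants whole-organ light, which is exactly what the camera measures, so ordinary imaging is right.

1. Collect both groups at nine weeks, alternating between them, so that session drift does not favor either group.
2. Rinse and lay out every colon in the same way, since contents and folds block light.
3. Keep luciferin concentration, temperature and the delay before imaging constant, because each affects brightness.
4. Use matched camera settings and avoid saturation, since saturated pixels undercount photons.
5. Outline the whole organ and subtract background to obtain its total flux. Do not correct for cell number or thickness, because the camera must handle the light that is actually emitted.
6. Give the core the mean and range for each group, and choose an exposure that detects the dimmest colon without saturating the brightest.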